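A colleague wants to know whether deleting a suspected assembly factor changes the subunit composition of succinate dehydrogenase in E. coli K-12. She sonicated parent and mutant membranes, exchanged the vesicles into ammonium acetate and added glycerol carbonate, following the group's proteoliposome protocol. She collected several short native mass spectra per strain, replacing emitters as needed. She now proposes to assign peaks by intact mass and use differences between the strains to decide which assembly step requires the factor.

The assembly model needs securely identified complexes, and intact masses alone are ambiguous in a whole membrane. Identification takes about 2,000 microscans per fragmentation spectrum, so the preparation must support sustained spraying.

The main revision is the additive. Her protocol was built for liposomes with as many as 1,000 lipids per protein. These membranes have only about 30–50 and are prone to aggregation, so uneven spraying could masquerade as a strain difference. Plain glycerol should provide enough supercharging for this smaller lipid burden while keeping the membranes stable. She should repeat both strains as follows.

1. Homogenize in 500 mM ammonium acetate and replace sonication, which heats locally, with nitrogen cavitation. Begin around 750 psi for 20 minutes on ice, varying pressure until light scattering gives uniform 100–200 nm vesicles.
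2. Wash on a 100 kDa filter. Replace glycerol carbonate with 5% (v/v) glycerol, keeping 500 mM ammonium acetate and about 300 μg/mL protein.
3. Fix the emitter size and position across strains, because droplet size affects charging. Use uncoated 4–5 μm tips, a platinum wire and 1.2–1.5 kV.
4. Release complexes in the source, starting around −160 V desolvation and 300 °C, with just 5 V in the collision cell.
5. Test each strain with and without glycerol at unchanged settings, seeking more resolved complexes without collision-cell activation and uninterrupted signal. This check matters because 5% is not an established optimum, and superiority over stronger agents is unproven.
6. Identify each candidate through combined electron-capture and collisional fragmentation. Confirm composition by separate subunit ejection, requiring balanced masses and charges and the expected cofactors.

Only then should she compare assembly states. Even so, failure to see the free membrane-anchor subunits would not establish their loss, since buried proteins can escape detection despite being abundant.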